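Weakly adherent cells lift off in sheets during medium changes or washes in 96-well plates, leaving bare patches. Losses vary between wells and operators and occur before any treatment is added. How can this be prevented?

Coat the plates and stop emptying the wells completely. Use 50 µL of poly-D-lysine at 50 to 100 µg/mL for an hour, rinse three times with sterile water and dry. If that fails, try collagen I or fibronectin.

Allow 48 hours for attachment and seed to stay below about 80% confluence, because crowded monolayers peel as sheets.

Have everyone use a multichannel at low speed instead of vacuum, leaving 30 to 50 µL behind and dispensing against the wall. Use warm medium or buffer containing calcium and magnesium, since cold or plain PBS loosens cells.

Better still, skip exchanges by adding treatments as 2× stocks and choosing a no-wash readout. For staining, add concentrated fixative directly to the medium before any washing.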